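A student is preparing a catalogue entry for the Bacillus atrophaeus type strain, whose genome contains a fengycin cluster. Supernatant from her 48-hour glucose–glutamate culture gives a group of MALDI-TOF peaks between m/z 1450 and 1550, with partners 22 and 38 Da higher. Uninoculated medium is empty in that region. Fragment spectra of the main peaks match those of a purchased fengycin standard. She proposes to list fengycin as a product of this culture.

Question 1. When is it unsafe to credit a Bacillus type strain with a lipopeptide, and does that apply here?

It is unsafe when the claim rests on the species name or genome, because reference strains sometimes carry a cluster yet yield no detectable product. Her claim rests on matching fragment spectra from the culture itself, so that concern does not apply.

Question 2. Must she add a known producer, more media or a cell extract before accepting the assignment?

She need not. Those checks help explain an expected compound that fails to appear. Hers has appeared, in the fraction where fengycins are often strongest. The blank excludes the medium as its source, the partner peaks fit sodium and potassium adducts, and fragmentation supports the identity.

Question 3. What should she enter in the catalogue?

She should list fengycin as proposed, giving the strain, medium, harvest time, fraction and observed masses, and attach the fragment spectra. Any unmatched peaks remain unlabelled. The entry then describes this strain under the conditions she used.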